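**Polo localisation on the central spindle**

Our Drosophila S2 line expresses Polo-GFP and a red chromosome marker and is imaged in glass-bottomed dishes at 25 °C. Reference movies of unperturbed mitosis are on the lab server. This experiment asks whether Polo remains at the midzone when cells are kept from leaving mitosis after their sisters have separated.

1. Store many metaphase positions before treatment, without favouring imminent divisions. Only some cells will separate at a useful time.
2. Capture one round of images to provide a Polo baseline.
3. **Add MG132 to 20 µM now, log the time and do not wash it out.** Waiting for separation misses the mark by 30–60 minutes in S2 cells. Human U2OS and RPE1 protocols dose at onset or 1–2 minutes ahead only because those lines respond quickly.
4. Cycle through all positions every five minutes for at least an hour. Early divisions will finish because inhibition has yet to develop.
5. **Select cells that start anaphase roughly 30–60 minutes into treatment.** These should have lost enough securin to separate while retaining cyclin B. Evidence for this range is sparse, so check fates against timing on your first run.
6. Continue to at least two hours after dosing to confirm sustained condensation without nuclear reformation.
7. Measure Polo before any metaphase-like reorganisation, and compare it with the reference movies, because persistent Cdk1 activity may alter localisation.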